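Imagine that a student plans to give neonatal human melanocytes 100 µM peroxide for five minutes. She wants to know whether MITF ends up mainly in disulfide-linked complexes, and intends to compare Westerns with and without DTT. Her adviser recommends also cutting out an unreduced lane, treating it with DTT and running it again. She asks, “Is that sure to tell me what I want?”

Without that step, she will watch the monomer fade and credit the larger bands, although most MITF detected after reducing the lane ran around monomer size. So will it show which species contain MITF? Yes. Will it give fractions of total MITF? No, because large complexes might be underrecovered, and the spots have not been checked against an independent measurement. She should give the strip 15 minutes in 500 mM DTT at 65 °C, rerun it sideways under reducing buffer and blot. Then she should look for monomer on the diagonal and former complexes beneath it.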